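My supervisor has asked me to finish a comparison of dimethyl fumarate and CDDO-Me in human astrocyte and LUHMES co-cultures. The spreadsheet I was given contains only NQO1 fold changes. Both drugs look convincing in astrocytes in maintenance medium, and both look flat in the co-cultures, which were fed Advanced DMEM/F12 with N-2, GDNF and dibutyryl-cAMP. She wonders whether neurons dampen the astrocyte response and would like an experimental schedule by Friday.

I can't blame the neurons yet, because the medium changed when they arrived. Advanced DMEM/F12-based medium can drive astrocytic Nrf2 to an apparent ceiling. Both drugs work through Keap1, so I'd expect about 1-fold from each, and a spreadsheet of ratios would never show the elevated controls.

First, I'll leave the neurons out and plate astrocytes at the same density in maintenance medium, our co-culture medium and Neurobasal/B-27, keeping the original time in medium. The support for Neurobasal/B-27 involves 20 mM added KCl, so I'll include that. Spare wells can take standard DMEM/F12 with N-2, though I don't know whether drugs will work there.

Second, every medium gets vehicle, 40 µM dimethyl fumarate or 10 nM CDDO-Me. I'll read NQO1 after about 30 hours and make sure the highest samples dilute proportionally.

Third, I need two numbers per medium. B is its vehicle activity over maintenance vehicle activity, and F is its treated activity over its own vehicle. A fixed ceiling predicts that F will be about maintenance F divided by B. A high B and an F around 1 would suggest that the medium has already done the drugs' job.

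Fourth, NQO1 answers to more than Nrf2. The rise should disappear with Nrf2 siRNA and persist with a non-targeting control.

Fifth comes the decision that matters most. If I see saturation, I replace the base, with Neurobasal/B-27 first in line. I won't spend weeks omitting supplements, since the rise needs neither cAMP nor GDNF and the ingredient behind it hasn't been identified. More repeats can't create room for a response either.

Last, I'll take a medium with B around 1 and intact F back into co-culture. The evidence is narrow, and Neurobasal/B-27 is supported only for astrocytes alone, so I must see proper LUHMES differentiation and drug induction myself. That response and its scatter will set the replicate count.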